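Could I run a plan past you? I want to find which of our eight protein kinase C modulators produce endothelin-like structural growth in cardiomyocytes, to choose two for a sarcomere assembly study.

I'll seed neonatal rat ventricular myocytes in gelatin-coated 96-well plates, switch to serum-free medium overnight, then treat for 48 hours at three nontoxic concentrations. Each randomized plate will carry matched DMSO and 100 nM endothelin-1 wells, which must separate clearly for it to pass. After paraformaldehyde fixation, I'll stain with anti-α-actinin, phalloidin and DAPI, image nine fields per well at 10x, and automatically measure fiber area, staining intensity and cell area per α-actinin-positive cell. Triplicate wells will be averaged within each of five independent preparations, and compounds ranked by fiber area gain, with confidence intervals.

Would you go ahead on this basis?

Your readout needs cells that lie flat, can be told apart from their neighbors and build more myofibrils when stimulated. Neonatal rat ventricular myocytes suit it well. They spread on gelatin, remain fairly small and disorganized without serum, and normally respond strongly to endothelin-1 within 48 hours, so there should be ample room to detect growth.

The first thing I weighed was magnification. Sarcomeres repeat at roughly two micrometers, and a 10x image may not resolve that spacing reliably. This would matter if you were scoring striation or Z-disc alignment, but fiber area and cell area are much coarser features. You are choosing candidates for a later assembly study, and the requirement that endothelin separate from DMSO tests on every plate whether the imaging is adequate.

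Fibroblasts are another possible source of error, because they stain with phalloidin and can respond to protein kinase C activation. Restricting measurements to α-actinin-positive cells largely removes that contribution. A compound might also increase fiber area mainly by making cells spread, but you will have cell area and staining intensity alongside it, so a response that departs from the endothelin pattern should be visible.

Prolonged exposure to some activators downregulates protein kinase C, which could produce a weaker response at the highest dose. Three concentrations give you a reasonable chance of seeing that, and your question concerns the structure present after treatment, so the ranking does not depend on the kinase remaining active throughout. Likewise, inhibitors may do little in unstimulated cells, but that is a correct negative when you are looking for compounds that produce growth. Using nontoxic doses limits the risk that selective loss of small cells inflates the averages.

I would go ahead as planned. There is some risk that the second and third compounds will be too close to separate, which your confidence intervals will show, but I am fairly confident that this screen will identify suitable candidates if your set contains them.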